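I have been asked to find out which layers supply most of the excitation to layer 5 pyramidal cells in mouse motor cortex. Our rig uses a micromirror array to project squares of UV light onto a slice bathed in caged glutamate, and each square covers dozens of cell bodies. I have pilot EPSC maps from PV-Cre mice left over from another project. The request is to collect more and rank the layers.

Before ranking anything, I should ask who fires under each square. Mirrors release glutamate as indiscriminately as a scanned beam, so parvalbumin (PV) interneurons will fire too. They spike early and can keep neighboring excitatory cells below threshold. That loss varies by layer, so my ranking could be wrong. Clamping at chloride reversal cannot restore missing spikes, and gabazine would make the slice epileptiform.

I need PV cells quiet just around each flash. I will inject Cre-dependent eNpHR3.0 virus 2–4 weeks ahead and confirm that expression covers my squares. Full-field 593 nm light will run from 7 ms before to 60 ms after the UV, bright enough to abolish evoked spikes in cell-attached PV recordings.

Every cell gets mapped with and without yellow light. I will sum EPSCs starting at 3–25 ms, subtract spontaneous rate × mean amplitude × 22 ms, and rank layers from the silenced maps, which remain lower bounds.

The evidence is thin and the mechanism inferred, so my own silenced-to-control ratios must show how much this matters here.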